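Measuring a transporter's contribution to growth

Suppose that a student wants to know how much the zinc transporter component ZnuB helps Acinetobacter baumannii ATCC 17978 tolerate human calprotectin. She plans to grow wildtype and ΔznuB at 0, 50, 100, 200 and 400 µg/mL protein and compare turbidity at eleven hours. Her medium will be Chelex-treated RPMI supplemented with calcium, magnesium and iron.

Manganese is missing from her supplements. When it and zinc are both scarce after Chelex treatment, even wildtype grows poorly, and the mutant's greater sensitivity to calprotectin disappears from view. Supplying manganese reveals the difference, although the reason is unsettled.

Because laboratories report differing outcomes, she should verify at 100 µg/mL that the strains separate more with manganese than without, and that adding 25 µM zinc reunites them. Her main series should contain a final 25 µM manganese and no added zinc, with each reading divided by that strain's calprotectin-free growth in the same medium.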